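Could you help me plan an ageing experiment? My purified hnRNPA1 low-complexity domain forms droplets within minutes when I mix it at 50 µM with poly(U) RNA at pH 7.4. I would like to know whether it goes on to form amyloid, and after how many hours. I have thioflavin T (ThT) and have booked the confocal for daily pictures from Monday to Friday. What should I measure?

Take your timing from a plate reader. Your droplets will probably glow on Monday, most likely because their viscous interior restrains the dye, and they could look identical on Friday even if fibrils have formed. Leave droplet brightening out of your criteria altogether.

1. Mix protein and RNA with 15 µM ThT in a sealed plate. Start reading whole-well fluorescence immediately, every 15 minutes, exciting at 440 nm and detecting at 485 nm. Hold temperature and agitation constant, and choose a gain at which preformed fibrils stay on scale.

2. Subtract a blank of poly(U) and dye in buffer. If you have a variant that condenses but cannot form fibrils, run it to show background drift.

3. For wells that clearly outpace drift, compute f(t) = (F(t) − F0)/(Fplateau − F0), taking F0 from the fresh droplets. Your answer is the time at which f reaches 0.5, reported across independent preparations. It describes half the signal change, which may differ from half the protein converting.

4. Look at every trace. Two rises need two half-times, a trace still climbing on Friday needs longer, and a flat one means no conversion detected.

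5. Take fresh and aged material for negative-stain electron microscopy. New, unbranched fibrils together with a sustained bulk rise establish conversion. These fibrils can be labile, so they need not survive detergent.

6. Seed parallel wells with preformed fibrils, which should bring the half-time forward. Also check that a sample aged without ThT grows fibrils.

Keep your confocal booking to document condensation and shape. The evidence for unchanging brightness is limited and visual, so your droplets may brighten, but compare that with the plate curve before trusting its timing.

The curve cannot tell you whether fibrils grow inside or outside droplets. If yours bind ThT poorly, follow them by electron microscopy over time. A claim of cross-β structure would require diffraction or a solved structure.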